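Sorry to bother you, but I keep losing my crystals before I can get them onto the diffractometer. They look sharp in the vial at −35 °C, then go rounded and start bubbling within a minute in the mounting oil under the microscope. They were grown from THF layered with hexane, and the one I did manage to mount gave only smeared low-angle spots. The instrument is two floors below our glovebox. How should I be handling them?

Your crystals are most likely losing lattice solvent as they warm, so keep them cold and under mother liquor until the last moment.

- Chill degassed, dry Paratone or polybutene oil, a slide and your tools in the glovebox freezer. Move a few wet crystals straight into the oil.
- Carry the slide in a sealed jar on a metal block over dry ice. Leave the remaining crystals in the freezer.
- Have the stream at 100 K, a loop already centered and a microscope beside the instrument.
- Pick under cold nitrogen, with the oil just soft enough to work. Aim to mount within 30 seconds, and skip trimming.

Reaction with air or wet oil is the next suspect, since strong reductants, hydrides and alkyls can release gas. Thermal decomposition comes third. To distinguish them, warm a few crystals inside the box, some in dry oil and some in capped mother liquor. Failure only in oil suggests solvent loss, while survival in both points to air or moisture, so dry your oil overnight under vacuum with gentle heat. Gas or a color change in both suggests decomposition, which calls for working in the cold well. Simply redissolving in the liquor tells you little.

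If they still round off in cold oil, they may be dissolving, so try perfluoropolyether, provided your compound isn't strongly reducing. Failing that, regrow from toluene or THF/toluene for a potentially sturdier crystal form.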